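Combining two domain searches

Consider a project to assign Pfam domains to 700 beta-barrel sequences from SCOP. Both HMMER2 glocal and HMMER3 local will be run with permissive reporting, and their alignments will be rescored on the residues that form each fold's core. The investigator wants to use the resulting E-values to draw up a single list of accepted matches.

Most investigators would reach for one threshold. However, core rescoring leaves HMMER3's wrong hits looking more significant than HMMER2's, and passing an equal fraction requires a threshold roughly 100 to 1,000 times stricter.

The programs must therefore be calibrated separately. Search and rescore a few hundred sequences of known superfamily, and count wrong-superfamily hits at successive thresholds, excluding any that prove to be true relatives. Choose a tolerable error level, as a fraction passing or a count per query. Then filter each program at its own threshold for that level, and join the lists.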